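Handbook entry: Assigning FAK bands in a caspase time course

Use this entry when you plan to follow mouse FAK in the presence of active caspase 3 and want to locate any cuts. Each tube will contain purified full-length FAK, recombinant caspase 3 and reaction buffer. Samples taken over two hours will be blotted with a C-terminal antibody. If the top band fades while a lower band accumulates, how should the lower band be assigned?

A lower C-terminal band can arise when a protease cuts FAK or when living cells synthesize a shorter protein. The second happens in etoposide-treated mouse embryonic fibroblasts, which make the 40 kDa protein FRNK from its own transcript. These tubes hold only purified proteins and can synthesize nothing, so an accumulating band is a cleavage product. Knockout cells and RNA assays are unnecessary.

1. Run a time-zero sample and FAK incubated alone, to reveal any fragments in the stock or breakdown during incubation.
2. Include a tube with caspase inhibitor, because loss of the product ties the cut to caspase activity.
3. Stop each aliquot in hot SDS sample buffer, so that digestion does not continue while samples wait.
4. Identify the product's new N-terminus by Edman sequencing or mass spectrometry, since gel mobility gives only a rough position.
5. Change the aspartate just before that terminus to alanine and repeat the digest, to test whether the site is required. If that product disappears, record the site as mapped in vitro.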